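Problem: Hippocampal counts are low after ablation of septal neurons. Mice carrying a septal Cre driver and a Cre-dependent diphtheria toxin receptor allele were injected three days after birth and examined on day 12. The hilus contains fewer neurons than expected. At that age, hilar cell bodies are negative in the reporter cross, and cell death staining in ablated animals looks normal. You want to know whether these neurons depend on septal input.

Most people first restain the day 12 tissue with a more sensitive antibody. Another negative result settles little. Recombined cells can stop fluorescing detectably, and a trace of receptor on day 3 may have been enough to kill them.

Instead, examine reporter pups on day 3 and regard any hilar label, however dim, as a warning of direct ablation. Then sample injected animals on each day through day 12 for dying cells and microglial clusters. A burst of death may arrive five or six days after toxin and clear before collection. That interval is known from just one line, so do not skip other days.

Quantify survivors in uniform strips as 100 × ablated count / control count, with injected Cre-negative littermates as controls. Judge specificity using populations that were dark on day 3.

Early labeling does not prove direct killing. To test dependence on input, deliver the receptor to the septum without the driver and see whether hilar loss recurs. Also ablate any other newly identified population alone, which should leave the hilus intact if the septum is responsible.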